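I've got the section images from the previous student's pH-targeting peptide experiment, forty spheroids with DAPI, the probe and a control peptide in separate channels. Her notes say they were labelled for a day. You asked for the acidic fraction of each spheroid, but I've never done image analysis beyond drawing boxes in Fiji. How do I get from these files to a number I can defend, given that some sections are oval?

Measure the fraction of viable section area where the probe exceeds a fixed threshold after subtracting the scaled control. Counting pixels makes oval shapes irrelevant. After a day, pHLIP-type probes tend to build up in the acidic core, while both peptides stick to the rim. A dark centre in the control is therefore expected, and dividing by it would give unstable ratios.

In Fiji, open the originals with Bio-Formats and check that acquisition settings match and nothing is saturated. Use each spheroid's widest section. Blur a copy of DAPI, threshold it, apply Fill Holes and save the outline with Analyze Particles. Exclude folds, tears and necrotic areas, recording necrosis separately.

Subtract background from both peptide channels and blur each by about two pixels. Distance Map on the filled outline gives you depth for any shape. Her peptide or line may behave differently, so plot both channels in 20 µm depth bins, looking for a shared rim, a dip, then a rise in probe alone. If that holds, multiply the control by mean probe over mean control in the outer 30 µm, and subtract it from the probe in Image Calculator with 32-bit output.

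Without a neutral-pH control sample, set your threshold at the mean plus three standard deviations of the corrected signal in that rim, pooled across each experiment. Apply the threshold, then measure Area Fraction, counting positive pixels deeper than the dip against the whole viable outline.

Work through five by hand with the Macro Recorder running, then batch the rest. Plot one value per spheroid, grouped by experiment, and repeat at two and four standard deviations to show that the conclusion holds. Report "probe-enriched area fraction", since this is neither calibrated pH nor volume.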